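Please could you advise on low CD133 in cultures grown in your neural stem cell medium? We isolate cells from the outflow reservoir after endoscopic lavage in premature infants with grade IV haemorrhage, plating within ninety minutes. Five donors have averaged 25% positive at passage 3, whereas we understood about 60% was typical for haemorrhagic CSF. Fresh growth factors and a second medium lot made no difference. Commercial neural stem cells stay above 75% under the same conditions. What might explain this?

The likeliest explanation is the collection point, as your controls largely clear the medium. The 60% expectation applies to undiluted haemorrhagic CSF. Reservoir fluid is mostly irrigant and tends to give cultures much poorer in CD133, even after expansion, possibly because the shed stem cells mostly leave with the first CSF.

1. Ask the surgeon for the first 10–20 mL of CSF before irrigation, as clinically appropriate, and culture it separately, since pooling would probably lower purity.
2. Reduce blood carryover with a next-day medium change. Cultures establish without red-cell removal, so reserve five minutes of ammonium chloride lysis and two washes for when blood prevents attachment.
3. Limit overgrowth by other cells by passaging at 70–80% confluence.

Donors vary widely, so compare first-draw and reservoir cultures from your next two or three at passage 3 to check whether the source is responsible. If both stay low, or only reservoir fluid is available, enrich with CD133 beads and confirm SOX2, nestin and differentiation. Your existing cultures may be recoverable this way too.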